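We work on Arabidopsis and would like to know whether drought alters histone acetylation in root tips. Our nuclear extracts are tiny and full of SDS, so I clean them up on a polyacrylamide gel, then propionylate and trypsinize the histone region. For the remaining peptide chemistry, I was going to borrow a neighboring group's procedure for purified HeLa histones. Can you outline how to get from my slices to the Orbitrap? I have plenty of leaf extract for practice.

Change the N-terminal labeling step before borrowing that procedure. Solution digests typically get 1% phenyl isocyanate (PIC) for 60 minutes. Peptides from slices react incompletely under those conditions, so faint acetylated species can disappear as their signal splits. Use fivefold more reagent along with a longer reaction, rather than trusting time alone.

1. Elute with 50% acetonitrile followed by 100%. Leave out formic acid, which interferes with labeling.
2. Concentrate to less than 3 µl, add water to 9 µl, and add 1 µl of 1 M triethylammonium bicarbonate.
3. **Add 3 µl of newly prepared 5% (v/v) PIC in acetonitrile and keep at 37 °C for 90 minutes.** Handle it in a fume hood because the vapor is toxic.
4. Acidify with 8 µl of 1% trifluoroacetic acid, dilute the solvent, and desalt.

This is one laboratory's starting recipe, so rehearse with leaf extract run through a gel. Allow variable N-terminal PIC (+119.0371 Da) in the search and calculate labeled/(labeled + unlabeled) area for several abundant peptides. The ratio is only comparative because the forms ionize differently. If it is low, check pH and reagent freshness first.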